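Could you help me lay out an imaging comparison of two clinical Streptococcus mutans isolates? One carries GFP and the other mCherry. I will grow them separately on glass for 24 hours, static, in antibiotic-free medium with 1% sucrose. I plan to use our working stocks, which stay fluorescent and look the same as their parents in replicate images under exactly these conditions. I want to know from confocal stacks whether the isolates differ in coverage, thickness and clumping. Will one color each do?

Yes, one color each will do. The time to worry is when labeled stocks have never been compared with their parents. In static sucrose culture, an S. mutans isolate can give a lawn with a GFP construct and aggregates with an mCherry construct, for reasons that remain unsettled, and that can pass for a difference between isolates. Your stocks match their parents while still fluorescent, in the conditions you will use, and you are growing them separately. You have no need to build more strains.

1. Streak both strains from those same stocks, and start at least three independent cultures of each, preferably on different days.

2. Bring the cultures to the same growth stage and density. Inoculate equal volumes into separate dishes, with both isolates represented in every run.

3. Grow them for 24 hours as planned, keeping the glass, medium, sucrose and atmosphere unchanged.

4. Handle all dishes alike. If you rinse, use the same gentle procedure throughout, since rough washing can remove biofilm.

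5. Collect stacks at five or more positions per dish, chosen in advance. Use the same objective and step size, and set each channel to give a clear signal without saturation.

6. Set a threshold for each channel against its own background, using a consistent rule. The two proteins differ in brightness, so raw intensity is no measure of which isolate makes more biofilm.

7. Calculate coverage, thickness and aggregate size for each stack. Average the positions within a dish, and compare isolates with the independent culture as the unit of replication.

In your methods, mention that these stocks match their parents under the conditions used. Then go ahead with the green and red strains you have, and report consistent differences in architecture as traits of the isolates in this system.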